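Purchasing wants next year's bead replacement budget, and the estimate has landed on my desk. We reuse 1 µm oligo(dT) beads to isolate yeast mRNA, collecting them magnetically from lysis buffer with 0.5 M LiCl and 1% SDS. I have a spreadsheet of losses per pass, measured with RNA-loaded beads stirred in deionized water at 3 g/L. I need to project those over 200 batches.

Loaded beads can gather into clusters of about 3–6 µm within minutes in well-stirred water, yet remain around 1.1 µm in high-salt SDS buffer, contrary to what salt screening predicts. My spreadsheet may therefore describe easily collected clusters, and multiplying it out could leave us short of beads.

I will sonicate loaded beads in our lysis buffer, confirm by sizing and microscopy that they stay single, and remeasure the loss at our working flow. After checking it in real lysate, I will use that loss for this step in the budget.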